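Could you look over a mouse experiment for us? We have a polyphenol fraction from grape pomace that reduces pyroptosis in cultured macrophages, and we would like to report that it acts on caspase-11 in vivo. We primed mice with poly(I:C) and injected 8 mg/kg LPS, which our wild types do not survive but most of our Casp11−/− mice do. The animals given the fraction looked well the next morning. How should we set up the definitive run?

Recalibrate the challenge first. At 8 mg/kg, death may require TLR4 despite priming, so a fraction that merely blocks that receptor could give your result.

Give wild-type, Tlr4−/− and Casp11−/− mice 10 mg/kg poly(I:C), then ultrapure O111:B4 LPS in PBS seven hours later, both intraperitoneally. Try doses around 25 mg/kg, a provisional figure that may shift with colony and lot. Take the lowest that reliably brings Tlr4−/− mice to humane endpoints, provided Casp11−/− mice still fare better. If none does both, survival cannot answer your question.

Next, compare fraction with vehicle in wild-type and Tlr4−/− animals. Record temperature and watch beyond 48 hours, because mice lacking TLR4 decline more slowly.

Expect only about a quarter of Casp11−/− mice to survive, and resist easing the dose to improve that. A selective fraction should do no better, so size a log-rank comparison from your pilot survival times.

Protection in Tlr4−/− mice is the result you need. Add enzyme or binding assays, since blocking gasdermin D could also produce it.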